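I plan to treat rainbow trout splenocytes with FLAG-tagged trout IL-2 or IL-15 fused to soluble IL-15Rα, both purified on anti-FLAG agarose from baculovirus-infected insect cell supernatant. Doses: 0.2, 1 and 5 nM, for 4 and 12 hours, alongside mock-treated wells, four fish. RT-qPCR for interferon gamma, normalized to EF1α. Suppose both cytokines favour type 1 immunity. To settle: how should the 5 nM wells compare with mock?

The 5 nM wells should contain more interferon gamma mRNA than mock, relative to EF1α, for both IL-2 and the IL-15–IL-15Rα fusion. The lower doses should generally give smaller rises, although the response may already be levelling off at 1 nM. The size of the rise, and whether it is greater at 4 or 12 hours, cannot be predicted from the design.

Interferon gamma is the central marker of type 1 immunity, and the spleen contains T cells and NK-like cells able to make it. These cytokines signal through receptors that use the common gamma chain and activate STAT5, so transcription can rise within hours, without cell division. A dose of 5 nM is ample for typical cytokine receptors, and the fusion supplies IL-15 already paired with its presenting chain.

Could material carried over from the infected insect cells cause the rise instead? It would have to survive washing of the anti-FLAG resin and still be active after dilution into the wells. At 5 nM, I am adding roughly 0.1 to 0.2 µg/mL of protein, so an impurity of a few percent would amount to only several nanograms per millilitre. Residual virus or nucleic acid would tend to favour type I interferon and antiviral genes, and trout leukocytes are relatively insensitive to endotoxin. Insect glycosylation or the tag could shift potency, but is unlikely to create a new activity. Mock wells do not formally exclude carryover, but it is an unlikely explanation with affinity-purified proteins at these doses.

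I will compare each treatment with the same fish's mock at the same time point, using paired ΔCt values, because baseline expression varies considerably between trout. A consistent increase across the four fish will be read as cytokine-driven induction of interferon gamma.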